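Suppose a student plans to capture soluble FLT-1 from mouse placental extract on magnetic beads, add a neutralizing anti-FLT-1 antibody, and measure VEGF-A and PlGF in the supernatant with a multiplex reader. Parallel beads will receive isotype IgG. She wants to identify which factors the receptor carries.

**Would unchanged supernatant PlGF exclude bound PlGF?**

No. On preloaded mouse FLT-1-Fc plates, anti-FLT-1 diminishes VEGF-A signal but spares PlGF-2 signal, which may reflect receptor binding or sticking. Beads need checking too.

**How should she check?**

She should preload receptor-Fc and identically blocked Fc-only beads with each ligand, add antibody or isotype with ligand maintained, wash, and subtract Fc-only signal. Her working dose should remove most of a clear receptor-dependent signal.

**What if it removes little?**

She should treat that ligand's flat result as inconclusive and measure its complexes directly.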